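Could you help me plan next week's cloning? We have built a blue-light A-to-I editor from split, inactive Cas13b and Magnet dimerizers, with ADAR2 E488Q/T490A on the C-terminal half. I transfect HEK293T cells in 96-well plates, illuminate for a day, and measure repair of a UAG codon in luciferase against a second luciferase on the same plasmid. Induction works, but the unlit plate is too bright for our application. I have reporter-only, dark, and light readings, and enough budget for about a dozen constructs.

The usual move is to shorten guides, but that leaves unguided editing untouched. Overexpressed hyperactive ADAR2 can repair UAG by itself, and E488Q/T490A boosts leak along with induction.

First transfect the reporter with only the C-terminal fusion, omitting the guide. If this reproduces most of your dark signal above the reporter-only baseline, spend your first constructs on wild-type ADAR2, E488Q, and other variants. Match their expression and keep whichever gives the best light/dark ratio with sufficient editing. Optimize spacers afterward. Reporters may differ, so let that control decide.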